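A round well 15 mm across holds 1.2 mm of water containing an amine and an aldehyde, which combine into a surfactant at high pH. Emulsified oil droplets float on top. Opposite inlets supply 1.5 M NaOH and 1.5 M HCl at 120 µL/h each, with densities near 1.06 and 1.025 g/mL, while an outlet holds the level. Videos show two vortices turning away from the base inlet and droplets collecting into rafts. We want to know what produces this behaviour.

A droplet's velocity records the sum of every force moving the liquid, so begin with how that sum arises. Take depth h, width L, viscosity μ and feed rate Q.

1. Injected liquid crosses an area of roughly hL. Pumping therefore gives Q/(hL), about 2 µm/s.

2. In a shallow layer, viscous stress balances the horizontal pressure gradient: μ ∂²u/∂z² = ∂p/∂x. Hydrostatic pressure makes that gradient vary with height wherever density varies horizontally.

3. Integrate with no slip at the floor, surface stress Δγ/L and zero net flux. The surface speed has two additive terms: Δρgh³/(48μL) toward denser liquid, and Δγh/(4μL) toward higher tension.

4. With Δρ = 35 kg/m³, buoyancy gives about 0.8 mm/s before dilution, with no surfactant involved. A Δγ of just 0.04 mN/m gives the same. Tensiometry on separate solutions supplies only an upper bound on Δγ, so it cannot decide between them.

5. Direction cannot decide either. The derivation assumes one overturning cell, which may misrepresent a round well with an outlet and two feeds denser than the bath.

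6. The decisive move is therefore to remove the surfactant while retaining the feeds. At fixed depth and rate, omit the amine, then the aldehyde. Whatever survives both omissions does not require their product.

7. Carrying droplets and gathering them can have different causes, so score them separately. Average particle image velocimetry over about two minutes, and record where rafts form and disperse. If vortices persist but rafts vanish, credit the surfactant with clustering. Compare speeds for any additional contribution to circulation.

8. Swap the inlets to check that the pattern follows the solutions. Replace each feed with water, then both, remembering that this removes chemistry and density contrast together.

9. Neutralisation heat, salt gradients and emulsifier survive the omissions, leaving buoyancy unproven. Match feed and bath densities, or reverse the contrast, with an additive of little surface activity. Buoyant flow should weaken or reverse.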